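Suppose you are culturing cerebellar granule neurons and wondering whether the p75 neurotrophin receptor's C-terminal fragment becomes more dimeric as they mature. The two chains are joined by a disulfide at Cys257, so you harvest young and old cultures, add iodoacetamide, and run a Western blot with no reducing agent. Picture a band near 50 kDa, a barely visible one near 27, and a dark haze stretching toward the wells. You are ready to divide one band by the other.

Someone who knows this fragment will look straight at that haze, together with the weak monomer. The antibody is probably showing you fragment stuck in large aggregates, including material that belongs in your denominator. Divide now and you may overstate the dimer by an unknown amount, even though you blocked the free thiols.

The remedy sounds backwards, because you add a reducing agent. Put 1% β-mercaptoethanol in the SDS sample buffer, a fifth of the standard 5%. The transmembrane disulfide withstands that much, while the smear clears and the monomer comes back. Prepare young and old cultures with identical heating and identical time in buffer, and don't reach for DTT as a replacement, because it can split the dimer at far lower concentrations.

How firm is that number? It reflects one laboratory's practice, so test it. Load the same extract at zero, one and five percent, with gaps between the lanes. Use less if the dimer vanishes and a touch more if the haze remains. Then you can compare the two ages, remembering that the ratios are only relative.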